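A photocatalyst screen is supposed to find the best light-driven catalyst for labelling proteins. From my reading, the DMSO added to dissolve iridium catalysts handicaps a competitor, deazaflavin, which oxidises it and breaks down sooner. In watery buffer, deazaflavin does much better. So a poor showing can come from conditions chosen for a different contestant.

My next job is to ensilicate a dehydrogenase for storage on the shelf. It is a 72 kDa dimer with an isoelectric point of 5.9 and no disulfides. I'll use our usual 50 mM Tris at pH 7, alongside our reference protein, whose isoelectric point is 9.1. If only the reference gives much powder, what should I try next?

I would be judging a newcomer in the reference's medium, just as deazaflavin is judged in iridium's, and might abandon it needlessly. The chemistry differs, though. Acidic proteins can give almost no powder in Tris, probably because they attract anionic silica weakly.

That makes magnesium tempting, but it can produce precipitate while leaving most protein dissolved. I'll instead replace Tris entirely with 50 mM glycine at pH 7.4, which can capture nearly everything, though the evidence is slim. I'll test 1 mL at 1 mg/mL, keep checking the pH, and calculate capture from the protein left in supernatant and wash. My fallback is Tris with 20 mM calcium chloride.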